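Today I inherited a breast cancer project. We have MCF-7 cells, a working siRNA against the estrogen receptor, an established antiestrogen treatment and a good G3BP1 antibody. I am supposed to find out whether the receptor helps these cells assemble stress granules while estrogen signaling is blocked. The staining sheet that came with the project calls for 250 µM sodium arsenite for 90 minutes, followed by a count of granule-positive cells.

I need a much gentler stress than that. Blocking a hormone pathway can lower the threshold for assembly, as enzalutamide does in androgen receptor-positive cells, where an otherwise inactive 20 µM arsenite becomes enough. The receptor's contribution shows under that combination and vanishes above about 100 µM, probably because strong stress overrides a helper. Ninety minutes is also likely too late, since depleted cells catch up. The sheet could give me a false negative on both counts.

First I will calibrate. Control-siRNA cells get antiestrogen or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. I want the lowest dose giving clear granules with the antagonist and only background with vehicle. Aiming for a half-maximal vehicle response would overshoot. Neither treatment should work alone, and if arsenite does, I will go lower.

Next I will pretreat knockdown and control cells the same way, add the chosen dose, and fix parallel wells at 30, 60 and 75 minutes. My main comparison is the granule-positive fraction in knockdown versus control under both treatments together. If an early gap closes, I will call it delayed assembly, without claiming that the receptor is essential.

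High-dose wells will serve only to show that both groups can make granules. I will also blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to make sure that knockdown leaves them unchanged. Because siRNA removes both transcript and protein, I will compare it with a receptor degrader and confirm that the mRNA persists. Normal assembly after degradation would point toward the transcript.

Estrogen receptor loss can cause this kind of delay, but my numbers come from one prostate line and one siRNA. I will move the fixation times to suit my controls and repeat the comparison with an independent siRNA.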